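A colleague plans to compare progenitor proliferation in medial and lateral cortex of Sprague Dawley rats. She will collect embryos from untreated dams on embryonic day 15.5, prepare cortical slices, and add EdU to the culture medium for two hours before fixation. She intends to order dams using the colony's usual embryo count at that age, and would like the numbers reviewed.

Most people would divide the embryos needed by the usual number per dam, and that is correct here. Untreated averages become misleading when pregnant Sprague Dawley rats are injected with more than 25 mg/kg of EdU, because litters are then smaller at birth. That is why birth dating in the living animal calls for a single 25 mg/kg injection. Her tissue first meets EdU in the dish, after the embryos have been collected, so labeling cannot change their number. She should place the order as planned.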